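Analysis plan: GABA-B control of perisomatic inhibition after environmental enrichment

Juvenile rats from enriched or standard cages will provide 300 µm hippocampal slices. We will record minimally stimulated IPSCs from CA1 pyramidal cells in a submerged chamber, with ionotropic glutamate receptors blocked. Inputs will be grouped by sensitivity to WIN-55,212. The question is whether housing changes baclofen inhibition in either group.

Each input should be classified first with a 2-minute pulse of 1 µM WIN, followed by about 5 minutes of antagonist-free washout, at 10-12 ml/min and 32 °C. Conventional exposures of 10 minutes or longer would carry suppression into the baclofen period, while antagonist reversal would leave CB1 occupied.

Stimuli will be 10 seconds apart. An input counts as sensitive if its mean during the dip, including failures, falls below the range of equally long windows from the 5-minute baseline. We expect drops of around 40%, with wide scatter, and will use them solely as labels.

Inclusion requires a stable return to the baseline range, with extra washing if needed. The outcome is mean amplitude in minutes 3-5 of 10 µM baclofen divided by the recovered mean. Reversal in 5 µM CGP55845 will check for rundown.

Evidence for WIN recovery is slim, and restored amplitude does not prove that receptors are drug-free. We will therefore report exclusions by housing group and include controls that receive baclofen first.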